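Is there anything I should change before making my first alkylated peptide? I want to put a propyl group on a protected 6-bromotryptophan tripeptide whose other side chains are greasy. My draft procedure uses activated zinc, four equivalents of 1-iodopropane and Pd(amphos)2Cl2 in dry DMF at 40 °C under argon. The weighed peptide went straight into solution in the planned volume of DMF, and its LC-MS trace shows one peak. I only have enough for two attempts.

Keep your procedure as it is. Greasy peptides give trouble in this Negishi reaction when DMF leaves them largely undissolved: coupling lags, bromine is lost, and a minority share of DMSO becomes worthwhile. Your tripeptide went straight into solution, so that concern does not apply. Use 4.4 equivalents of freshly redried zinc and 10 mol% catalyst, degas well, and stir hard in the sealed vial for one to two days. Then measure the propyl product, remaining bromide and debrominated peptide individually at 220 nm, and purify by reversed-phase HPLC.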